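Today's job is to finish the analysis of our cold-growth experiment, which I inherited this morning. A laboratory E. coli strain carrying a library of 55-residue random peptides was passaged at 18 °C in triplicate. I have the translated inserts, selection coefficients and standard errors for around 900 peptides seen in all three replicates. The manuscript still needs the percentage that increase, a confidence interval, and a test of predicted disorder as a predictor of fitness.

What is my sample size? Using 900 assumes that every peptide arose separately. Yet a clone that mutated during library expansion would have sent its descendants into all three replicates, so neither reproducibility nor a read minimum establishes independence. One lineage might be a fifth of my list. If it wins, my percentage is inflated, and if it loses, my percentage is deflated. My interval is too tight either way.

I can't assume that size here, so I'll plot pairwise Hamming distances, counting changes in the flanks too. Unrelated peptides should sit near 0.94 × 55, or about 52 mismatches, while close relatives will sit near zero. Then I'll form families by single linkage, looking for a plateau of cutoffs that give the same membership. Without one, I'll inspect alignments and show results at several cutoffs.

From each family I'll take the peptide with the lowest standard error, since taking the fittest would favor lucky measurements. The percentage and interval will come from how many of these rise significantly. The disorder model gets a family random effect, and I'll check it against the representatives alone.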